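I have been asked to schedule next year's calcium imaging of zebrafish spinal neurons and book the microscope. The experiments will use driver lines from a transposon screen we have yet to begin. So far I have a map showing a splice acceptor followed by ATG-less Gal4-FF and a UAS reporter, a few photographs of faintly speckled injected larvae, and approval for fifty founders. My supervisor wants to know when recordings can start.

I must compare this vector with a Gal4-VP16 version before raising anyone. FF fusions made at endogenous levels are probably too weak, so fifty founders might leave nothing to record. VP16's feared toxicity has not been apparent in such fusions, making it my default. That evidence is narrow, so I will inject 25 pg of each plasmid, with and without 25 pg of transposase mRNA, and image on day three at matched settings. If FF is dimmer, it goes. I will raise the winner's brightest 20–30% and book the microscope once crosses yield drivers.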